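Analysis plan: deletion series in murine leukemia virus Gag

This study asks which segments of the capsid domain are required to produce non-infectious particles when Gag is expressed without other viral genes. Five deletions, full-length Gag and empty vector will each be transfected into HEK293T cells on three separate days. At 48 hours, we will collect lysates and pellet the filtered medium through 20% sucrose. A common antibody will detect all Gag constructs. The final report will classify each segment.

Primary outcome. Classification will require thin-section electron microscopy of every construct, however well it is released. Blots are insufficient because Gag that fails to assemble can still reach the pellet in quantity. Support for this concern is limited to one HIV-1 deletion, so imaging will establish whether it applies here. Cells from each transfection will be fixed at harvest and searched at the surface, in the cytoplasm and in the surrounding space.

Supporting outcome. Release of pelletable Gag will be calculated from immunoblots as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

Decision rules. These apply provided the full-length control shows spherical shells.

- A segment will be called dispensable only if its deletion yields a band, spherical buds and free particles.
- A band with dense membrane patches alone will trigger pellet imaging. If shells remain absent, the segment will be called necessary under our conditions, with misfolding left open as a cause.
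- Poor release with tethered or internal particles will suggest faulty scission or targeting, respectively.
- Expression without release or structures will suggest early assembly failure.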